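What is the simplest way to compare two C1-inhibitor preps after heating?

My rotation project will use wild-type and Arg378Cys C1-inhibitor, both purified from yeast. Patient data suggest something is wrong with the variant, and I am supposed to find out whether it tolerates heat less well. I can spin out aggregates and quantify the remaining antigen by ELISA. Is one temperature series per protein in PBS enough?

Most people would start with exactly that, and here it would miss the difference. Yeast-expressed Arg378Cys matches wild type in dilute buffer, yet is less heat-stable in 30% Ficoll. Overlapping PBS curves tell you about PBS only.

Run each protein with and without 30% Ficoll, at 250 μg/ml in PBS plus 0.1% polyethylene glycol. Heat for two hours over your temperature range, spin for 20 minutes at 10,000 × g, and normalise supernatant antigen to matched 4 °C tubes. Try evening out the Ficoll before the spin, since it slows pelleting and may interfere with the ELISA.

Confirm a Ficoll-only gap by native PAGE. Its cause is unsettled: it could be crowding, or cross-linking of the added cysteine promoted by Ficoll or trace oxidants. To investigate, run a non-reducing gel and repeat in dextran and sucrose. A gap with dextran but not sucrose favours crowding, whereas one unique to Ficoll or shared with sucrose suggests a solute effect.

Leave relevance to cells as an open question, and budget for two series per protein.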